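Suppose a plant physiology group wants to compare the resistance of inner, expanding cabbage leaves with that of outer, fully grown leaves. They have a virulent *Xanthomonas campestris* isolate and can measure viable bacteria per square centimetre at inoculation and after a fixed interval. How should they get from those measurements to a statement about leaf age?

Most people would subtract the two mean log counts and read zero as equal resistance. To see what that assumes, write:

Mean log₁₀ count = delivery + strain effect + age effect + interaction.

With matched delivery, subtracting outer from inner removes the first two terms. What remains combines the age effect with an interaction specific to that strain. One strain cannot separate them.

That interaction can matter. In Arabidopsis Col-0, a coronatine-deficient *Pseudomonas* DC3000 mutant can grow more in young leaves while its parent shows no gap. Different labs obtain different results, and the finding doesn't establish masking in cabbage, so the group must check.

They should inoculate their isolate and an existing attenuated counterpart separately into both ages on the same plants, verifying starting counts. They then calculate inner minus outer for each strain, with confidence intervals. Subtracting one gap from the other cancels the shared age effect and isolates the age × strain interaction for testing.

Imprecise estimates warrant a repeat. If the attenuated strain's gap is clearly greater, they should base their account of resistance on both strains.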